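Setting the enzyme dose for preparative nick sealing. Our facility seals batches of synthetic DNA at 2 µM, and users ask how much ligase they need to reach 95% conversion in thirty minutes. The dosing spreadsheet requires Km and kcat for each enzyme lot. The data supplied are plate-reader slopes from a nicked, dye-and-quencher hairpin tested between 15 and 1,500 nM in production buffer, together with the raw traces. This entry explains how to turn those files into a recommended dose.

These slopes arise in two stages: the enzyme seals a beacon, and the beacon reports it by brightening. At high beacon concentrations the report can come late. Fitting such slopes understates kcat or suggests false inhibition, and either mistake can inflate the dose.

1. Open the traces first, and draw a cutoff safely below any delayed rise or declining rate. Treat 300 nM as a weakly supported guide, and use wells near 300, 600 and 1,200 nM to find the actual limit.
2. Fill in the low range, because a broad series leaves few trustworthy points. Aim for eight triplicate levels spanning 10–225 nM, with saturating ATP and 1 nM enzyme, or less if substrate disappears too fast.
3. Check any decline by urea gel, since real inhibition would matter in production. Use quencher-free, end-labelled DNA up to 2 µM in the same buffer, and stop early. Compare ligated fraction times concentration, as saturation alone lowers the fraction. Restore high wells that lack a lag and match the gel.
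4. Divide accepted slopes by the difference between the sealed and nicked standard-curve slopes, because unsealed beacon also fluoresces. Do not rely on calibration to repair a delay.
5. Fit v = Vmax[S]/(Km + [S]) and take kcat = Vmax/[E]. Log exclusions and refit without the top retained level, because the plateau is extrapolated. Use gel time courses if estimates are unstable, Km nears the cutoff, or the gel confirms inhibition.
6. Calculate the dose as [E] = (S₀ − S + Km ln(S₀/S))/(kcat × t), which allows for slowing as substrate is consumed. Here S₀ is 2,000 nM, S is 100 nM and t is 1,800 seconds, with Km in nM and kcat per second.
7. Confirm the dose on a small batch, because the calculation assumes stable enzyme, no product inhibition and similar kinetics on both DNAs.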